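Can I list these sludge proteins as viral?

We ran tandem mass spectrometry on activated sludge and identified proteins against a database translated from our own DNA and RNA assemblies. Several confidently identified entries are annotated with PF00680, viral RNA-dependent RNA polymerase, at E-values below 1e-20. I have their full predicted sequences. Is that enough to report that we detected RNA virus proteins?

The alignment behind PF00680 has included reverse transcriptase (RT) relatives, so bacterial group II intron proteins can match it strongly. Neither small E-values nor confident peptides establish viral origin.

Make a tree of your release's source alignment, and label its viral polymerase and RT groups using characterized members. If both appear, train one profile on each. Otherwise, add an outside RT profile. Score your full sequences against both, and pursue only those with higher polymerase bit scores. Leave close calls unresolved, judging closeness from known examples excluded from training.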